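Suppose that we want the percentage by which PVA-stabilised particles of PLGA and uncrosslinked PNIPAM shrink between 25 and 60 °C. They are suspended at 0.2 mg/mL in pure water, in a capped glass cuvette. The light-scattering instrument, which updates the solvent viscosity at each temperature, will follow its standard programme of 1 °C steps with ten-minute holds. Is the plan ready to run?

Water's falling viscosity is the obvious concern, but the software already allows for it. Less obvious is the assumption that a sample has one size at each temperature, however it got there. Material that reorganises at a transition may instead lock into an arrangement determined by the speed of the crossing, and then give steady readings without being at equilibrium.

These particles behave that way near 32–35 °C. They appear to break into smaller ones, possibly forming more numerous globules when heated quickly. The standard programme averages 0.1 °C/min at best, so particles capable of halving their diameter could lose under a tenth of it. We would reject a responsive formulation. Longer holds are unlikely to help, since in water the size acquired on heating persists.

The plan therefore needs changing, because hot size depends on heating rate. Take five readings at 25 °C, go directly to 60 °C at 10 °C/min or faster, allow about 30 seconds and take five more. Cool, confirm that the original distribution returns, and repeat for three to five cycles. Find the transition in a separate stepped run. From the jumps, report 100 × (1 − hot diameter/cold diameter), together with the rate achieved, distribution weighting, medium and time since heating.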